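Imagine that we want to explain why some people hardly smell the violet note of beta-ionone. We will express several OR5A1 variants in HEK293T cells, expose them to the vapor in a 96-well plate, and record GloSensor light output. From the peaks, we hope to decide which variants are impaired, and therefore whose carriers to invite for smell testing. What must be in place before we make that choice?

Your invitation list depends on how much liquid covers those cells. You may feel like pulling most of it off to let the odor in sooner. Yet a well holding 20 µL gives only about a third of the peak it would give with 50 µL. Put a perfectly good variant in the shallower well and you could call it defective, then recruit the wrong people. So give every variant and every blank exactly 50 µL, and choose your carriers from peaks recorded that way.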